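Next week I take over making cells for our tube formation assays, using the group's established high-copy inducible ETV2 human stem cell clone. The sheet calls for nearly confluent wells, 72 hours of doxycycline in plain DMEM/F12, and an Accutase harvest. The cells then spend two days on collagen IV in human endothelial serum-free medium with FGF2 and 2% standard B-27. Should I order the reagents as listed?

People commonly induce ETV2 in a rich medium, which costs them CD31+CD144+ purity, and adding insulin to plain DMEM/F12 costs purity too. Standard B-27 contains insulin, so I would keep it out of the doxycycline days as a precaution.

On this sheet, though, B-27 first appears after the harvest. The whole induction is in plain medium, and B-27 is fine during expansion, when I'll be rebuilding cell numbers. I can expect about 99% purity after those two days. I'll order the standard B-27 with everything else and follow the sheet unchanged.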